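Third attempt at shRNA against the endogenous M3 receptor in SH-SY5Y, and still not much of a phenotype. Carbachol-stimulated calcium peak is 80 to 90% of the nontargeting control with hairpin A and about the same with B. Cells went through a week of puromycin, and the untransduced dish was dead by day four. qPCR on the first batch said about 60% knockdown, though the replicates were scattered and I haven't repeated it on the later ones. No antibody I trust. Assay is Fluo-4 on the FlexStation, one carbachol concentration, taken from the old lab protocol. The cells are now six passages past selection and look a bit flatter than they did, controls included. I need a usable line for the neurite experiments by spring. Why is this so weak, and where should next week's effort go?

My bet is receptor reserve: with near-maximal carbachol, the remaining 40% of M3 could give an almost full calcium peak. Knockdown may also be weaker than you measured, or fading with passage.

1. Run carbachol curves from 10 nM to 1 mM on control and both hairpins. A rightward shift indicates functional knockdown. IP1 saturates less readily if calcium is ambiguous.
2. Repeat qPCR on those same cultures with three RNA preparations and two reference genes.
3. Thaw early stocks if available, since flattening suggests drift toward the substrate-adherent type, which would compromise neurite experiments.

If knockdown exceeds about 70% with a clear shift, bank the cells and proceed. Otherwise, skip a fourth shRNA attempt and make CHRM3 CRISPR pools in low-passage cells, verified by sequencing. Order guides now to protect spring.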